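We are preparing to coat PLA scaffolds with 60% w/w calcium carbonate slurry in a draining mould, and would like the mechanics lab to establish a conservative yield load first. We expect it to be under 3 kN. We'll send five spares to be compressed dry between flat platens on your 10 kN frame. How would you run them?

Overloading the frame is no concern, since your estimate is under a third of its capacity.

Choosing a speed takes more thought when a process forces a suspension into pores while its liquid drains. Slow travel probably lets the mixture thicken before it enters, and your coating runs will need 100–200 mm/min to avoid sparse uptake.

These five specimens, though, will be dry, with nothing to drain and nothing to infiltrate. This is an ordinary compression test, for which ordinary speeds work. PLA also yields at a somewhat lower stress when loaded slowly, which suits your wish for a conservative figure. We'll compress them at 1 mm/min and report the yield load from each force–displacement curve.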